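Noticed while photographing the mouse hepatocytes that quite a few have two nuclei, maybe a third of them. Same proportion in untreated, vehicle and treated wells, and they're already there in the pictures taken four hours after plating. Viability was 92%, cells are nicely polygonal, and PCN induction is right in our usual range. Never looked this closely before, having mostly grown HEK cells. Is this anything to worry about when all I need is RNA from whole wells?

No, that's entirely normal. Adult mouse hepatocytes are often binucleate, and a third is well within the expected range. From around weaning, many go through mitosis without completing cell division, so they already have two nuclei in the liver. The proportion varies with age and strain, and you may also notice some particularly large nuclei, which are polyploid and equally normal.

Your own observations fit this. They were there at four hours, too early to have arisen by division in culture, and treatment makes no difference. Your viability, morphology and PCN response all describe a healthy prep.

For RNA from whole wells, nothing needs changing:

- Every well contains the same mixture of cells, so your usual normalisation to reference genes and vehicle controls is sufficient.
- There is no need to count, remove or correct for the binucleate cells.

It would only matter if you later estimated cell numbers by counting nuclei, which would give you an overestimate. Keep the photographs as a reference for what a good prep looks like, and harvest as planned.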